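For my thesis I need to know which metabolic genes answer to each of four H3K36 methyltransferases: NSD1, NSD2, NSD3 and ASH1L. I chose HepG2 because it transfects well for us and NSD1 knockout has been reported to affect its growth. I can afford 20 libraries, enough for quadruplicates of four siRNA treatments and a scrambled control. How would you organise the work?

Hold back the NSD1 libraries until you have shown that your HepG2 makes the enzyme. Expect its mRNA to be a hundredfold or more below TBP, leaving that treatment little to reveal beyond unintended silencing and random variation. Whether the reported growth effect reflects different stocks, residual protein or artefact is unknown.

Begin at the computer with two sets of untreated HepG2 RNA-seq. Express all four genes and TBP as parts per million of the protein-coding total, and question any target under about 1.

At the bench, compare your culture with known expressing cells by RT-qPCR and western blot. Look for raw Ct values well separated from the control lacking reverse transcriptase. NSD1 earns its place if a band of the expected size is lost after siRNA treatment.

Should it fail while the other three pass, spend its four libraries on a second, independent NSD2 siRNA. Confirm each depletion and blot H3K36me2 relative to total H3 before submitting. NSD2 may matter more where NSD1 is missing, so test its targets elsewhere before generalising.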